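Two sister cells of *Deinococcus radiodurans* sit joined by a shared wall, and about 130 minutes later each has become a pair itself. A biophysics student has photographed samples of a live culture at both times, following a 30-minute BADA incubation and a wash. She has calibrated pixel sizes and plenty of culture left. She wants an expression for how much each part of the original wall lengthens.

These images arise from where dye incorporates, which need not be everywhere wall is made. BADA enters the peripheral wall but leaves the growing septum essentially blank. She must therefore repeat the labeling with Nile Red, which outlines all septa through their membranes.

One starting cell then has perimeter P₀ = G₀ + R₀, where G is green outer wall and R is red-only septum. Division exposes that septum. Provided the label stays in place and growth is normal, the daughter pair's exterior, omitting its new septum, is P₁ = G₁ + R₁.

Thus G₁ − G₀ measures peripheral expansion, and R₁ − R₀ measures septum-derived expansion, which green brightness could never supply.

To obtain the lengths, fit membrane outlines with x = a cos t and y = b sin t. Differentiating gives ds = √(a²sin²t + b²cos²t) dt. Integrate across unlabeled arcs for R, then take G = P − R. Compare 40–50 newly separated, symmetric pairs per time, from independent cultures, using Mann–Whitney tests.

The blank septum is an unexplained observation with limited support, so she should confirm it in her starting images.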